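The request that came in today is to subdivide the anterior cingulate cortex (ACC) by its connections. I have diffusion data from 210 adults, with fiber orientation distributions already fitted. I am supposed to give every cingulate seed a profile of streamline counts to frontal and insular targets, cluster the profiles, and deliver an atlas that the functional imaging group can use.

The clusters can only reflect connections that my tracker finds. To reach the insula or ventrolateral prefrontal cortex, ACC fibers must cut across the cingulum, forceps minor and anterior thalamic radiation. Those bundles tend to carry streamlines off lengthwise, even under anatomical constraints. I could end up drawing borders according to which bundle captures each seed.

So I'll start with an ordinary run and look for lateral crossings and a backward turn through the extreme capsule. If those are dependable, I'll just cluster. If they're sparse and the orientations along the way are mostly front to back, I need to rescale each direction by how much it varies between people, giving faint but consistent fibers a chance.

For the mask, I'll take the template's coronal slice at the front tip of the cingulate sulcus and run a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. A square above that line, extended equally forward and backward, gives me a cube. I'll keep its white matter, avoiding the poorly aligned gray–white edge.

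Next I'll register everyone, reorienting their distributions, and read amplitudes along 300 shared directions. For each voxel and direction, I'll take the standard deviation over subjects. Back in native space, inside the mask, **new amplitude = original amplitude / that standard deviation**. I'll floor tiny denominators and restore each voxel's sum, both untested precautions, and refit spherical harmonics for MRtrix.

Then I'll retrack without touching the settings or anatomical constraints. Probabilistic densities will fill the profiles, and deterministic paths will let me compare against macaque tracing. I want more medial–lateral probability and mainly insular and ventrolateral gains. Some dorsolateral gain is plausible, but a rise everywhere would suggest I've only flattened things.

The evidence is thin, with no human ground truth and no test on multi-tissue deconvolution. I'll vary the floor, repeat in each half of the sample, and hand over atlases from both the original and reweighted data.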